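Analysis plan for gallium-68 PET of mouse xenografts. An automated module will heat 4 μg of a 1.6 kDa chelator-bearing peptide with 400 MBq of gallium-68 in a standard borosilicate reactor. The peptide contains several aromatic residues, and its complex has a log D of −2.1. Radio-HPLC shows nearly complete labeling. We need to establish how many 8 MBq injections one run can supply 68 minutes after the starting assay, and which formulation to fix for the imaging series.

The dose count will rest on activity that leaves the reactor. With a few micrograms of a peptide bearing hydrophobic residues, untreated glass can hold over 80% of the product. Radio-HPLC sees only dissolved material, and a negative log D does not exclude sticky regions. We will not use generic surface binding capacities, which can understate the loss twofold or more.

1. Until recovery is measured, we will budget on less than one fifth. After one half-life, that means under 40 MBq, or fewer than five injections, although purity alone suggests nearly 25.

2. We will fit silanized reactors and label 4, 15 and 30 μg at the intended volume and heating, with an untreated reactor for comparison.

3. We will assay the delivered liquid, emptied reactor and tubing. Recovery is decay-corrected delivered activity divided by starting activity. If the untreated reactor already gives high recovery, we will keep it.

4. We will calculate nmol as 1000 × μg / molecular weight, and molar activity in GBq/μmol as MBq / nmol. Thus 15 μg with 400 MBq gives about 43 GBq/μmol before decay.

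5. We will measure biodistribution at high, intermediate and low molar activity, recording peptide mass per mouse, before considering removal of unlabeled peptide. Tumor uptake can peak in the middle, probably because some carrier occupies sites elsewhere while excess competes within the tumor.

6. We will select a mass with reproducible recovery inside the useful range and confirm it at full scale. The dose count will be starting activity × recovery × radiochemical purity × 0.5, divided by 8 MBq and rounded down.

The provisional loss rests on thin evidence, and the separate benefits of silanization and carrier are unquantified. Our own measurements will therefore set both the final recovery figure and the molar activity range.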